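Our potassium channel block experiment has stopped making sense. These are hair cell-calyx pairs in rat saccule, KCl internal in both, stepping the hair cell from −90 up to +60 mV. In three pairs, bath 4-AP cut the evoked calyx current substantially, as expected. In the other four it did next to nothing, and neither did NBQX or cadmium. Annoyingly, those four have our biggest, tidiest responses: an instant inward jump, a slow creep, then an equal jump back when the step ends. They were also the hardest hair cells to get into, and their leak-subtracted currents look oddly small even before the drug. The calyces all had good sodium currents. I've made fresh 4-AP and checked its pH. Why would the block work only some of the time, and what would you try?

My bet is that in those four pairs you lost the hair cell seal during break-in. Positive steps can then drive potassium from the open pipette onto the calyx, mimicking nonquantal transmission with an instant jump, a creep and an equal jump back. This bypasses the hair cell, so your drugs would do little. Leak subtraction removes the huge linear pipette current, explaining the small "hair cell" currents. Good sodium currents only vouch for the calyx, and your other three pairs suggest the 4-AP is fine.

Look at the unsubtracted hair cell traces from those sweeps first. An open tip gives a large holding current (about −9 nA at −90 mV for 10 MΩ), no membrane capacity transients and a straight current-voltage line through the origin. A real type I cell should show transients and gK,L, active near rest and deactivating with strong hyperpolarisation. Judge by shape, since gK,L is also large.

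Genuine nonquantal transmission can also be very fast and resist NBQX and cadmium, but it should follow the hair cell's channel gating, giving unequal on and off jumps. A creep whose time constant matches the calyx's own response to a +10 mV step also suggests the artefact, though the hair cell checks count for more.

Alternatively, both pipettes were in the same calyx, or torn membranes connected the two cells. That gives roughly equal and opposite currents in the two pipettes. On the next pair, before adding drugs, step each pipette in both directions, including to −120 mV. Strong, linear coupling both ways suggests continuity. Nearly identical resting potentials and spikes in current clamp would all but settle it. About 50 µM Alexa dye in the hair cell pipette alone will show whether you've filled the hair cell, the calyx or both, or are spilling outside. If the jump survives withdrawing that pipette well into the bath, check for crosstalk or a poor shared ground.

To improve entry, aim for the hair cell's exposed apical neck above the calyx rim, and abandon difficult break-ins. Monitor capacity transients and leak throughout with ±10 mV steps around −100 mV, since partial failures are less obvious. Classify all seven pairs by these checks wherever the records allow, independently of drug effect, and exclude failed sweeps. Keep the four suspect ones separate meanwhile.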